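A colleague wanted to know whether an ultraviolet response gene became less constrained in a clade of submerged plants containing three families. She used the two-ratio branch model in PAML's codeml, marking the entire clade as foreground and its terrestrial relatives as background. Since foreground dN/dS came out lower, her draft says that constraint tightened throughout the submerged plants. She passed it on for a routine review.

The word "throughout" is not yet supported. Your model gives three families one dN/dS, so a strongly constrained family can pull it down significantly even while another has lost constraint. Living underwater does not make them equivalent. Give each family, with its internal branches, its own ratio, keeping all three out of the terrestrial background. Test each ratio against a model that ties it to the background, and correct for three comparisons. If all shift downward, your summary is reasonable. If directions differ, report them family by family, treating nonsignificant shifts as unresolved.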